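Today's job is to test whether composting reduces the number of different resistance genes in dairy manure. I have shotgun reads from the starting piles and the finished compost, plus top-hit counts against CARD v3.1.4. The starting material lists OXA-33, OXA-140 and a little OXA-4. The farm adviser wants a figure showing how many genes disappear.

Collapse partial references into their full-length allele before counting anything. That comes first for me because this release's OXA-33 and OXA-140 are just shorter copies of OXA-4, so I could credit composting with removing three genes when there was only one. I will align the family's references, merge those wholly contained in a longer allele, and check other families likewise. I won't default to the better-known OXA-1. OXA-4 remains my candidate until a complete assembled gene confirms it, and I will calculate richness from the merged table.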